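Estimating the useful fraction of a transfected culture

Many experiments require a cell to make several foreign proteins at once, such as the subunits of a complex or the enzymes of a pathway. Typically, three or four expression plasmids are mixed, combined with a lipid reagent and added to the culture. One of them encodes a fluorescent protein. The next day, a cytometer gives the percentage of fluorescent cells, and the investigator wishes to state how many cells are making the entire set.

Only one of the plasmids has a label, so expression of the others has gone unobserved. Premixing does not guarantee it. Even a cell holding thousands of copies may express nothing, and among cells that express something, perhaps half show all of three plasmids and a third all of four. Adding DNA tends to increase toxicity without improving these shares. Calculation is no substitute for measurement: Poisson models of copy number predict too much co-expression, while multiplying individual efficiencies predicts too little.

Place a distinguishable reporter on every plasmid, combining genes onto fewer plasmids if channels are scarce. Use single-plasmid transfections for compensation. Set each reporter's threshold on cells given every plasmid except that one, then count live singlets exceeding all thresholds. Report this all-positive fraction separately from the any-positive fraction, and use it to size the experiment.

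The rough shares above come from limited evidence with one cell line and one lipid reagent. More efficient transfection may raise them, and dim reporters can make complete cells seem partial, so a multicolor pilot should establish the local values.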